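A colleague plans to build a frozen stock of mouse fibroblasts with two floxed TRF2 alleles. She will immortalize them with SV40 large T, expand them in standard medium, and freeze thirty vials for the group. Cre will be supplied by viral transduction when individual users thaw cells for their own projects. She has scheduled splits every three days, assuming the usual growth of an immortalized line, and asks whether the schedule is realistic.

Go ahead with the expansion as scheduled. Large T becomes a poor guide to growth once TRF2 has been deleted. At that point these fibroblasts induce Cdkn1a and other p53 targets and stop proliferating, despite being immortalized. A plan that relied on continued division after deletion, or on p53 being off in damaged cells, would need rethinking and a comparison of the targets with undamaged controls.

Here, however, the cells will not meet Cre until after they have been banked and thawed. The floxed alleles still make TRF2, the telomeres remain capped, and uninduced cells grow normally. Nothing in the expansion calls for damaging DNA, and no conclusion rests on the state of p53. Measuring its targets would not change how she prepares the stock.

The ordinary precautions are enough. She should confirm the genotype, test for mycoplasma, record the passage number and freeze the cells while they are growing actively. Keep the three-day splits, adjust them to confluence as usual, and bank the thirty vials.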